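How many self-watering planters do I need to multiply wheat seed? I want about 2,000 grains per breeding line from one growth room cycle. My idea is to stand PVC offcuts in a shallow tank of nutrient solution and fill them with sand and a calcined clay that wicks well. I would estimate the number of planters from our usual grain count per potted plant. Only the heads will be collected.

Fit polyethylene sleeves first, then base the number on yield from those planters. Your pot figures may not carry over. In wick-watered sand and calcined clay, soybean grows stunted with shallow roots in bare PVC, but stays healthy and sets seed with a liner. To my mind the mechanism is still an open question, so I wouldn't gamble scarce seed on wheat being different.

Put the sleeves in before the mix, with their bottoms open. Try 60% granitic sand and 40% Safe-T-Sorb by volume. Wicking alone is a poor guide, since Turface wicks well in that soybean system while the plants develop dead spots and often die.

Take spare wheat to maturity in your chosen clay. Divide 2,000 by the grain count per planter, round up and add spares. If you hope to skip liners, include about five bare and five lined planters, randomized, equally fertilized and amply watered. Compare final shoot mass, root depth and leaf health. Sleeve the whole seed increase unless both groups clearly flourish alike.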